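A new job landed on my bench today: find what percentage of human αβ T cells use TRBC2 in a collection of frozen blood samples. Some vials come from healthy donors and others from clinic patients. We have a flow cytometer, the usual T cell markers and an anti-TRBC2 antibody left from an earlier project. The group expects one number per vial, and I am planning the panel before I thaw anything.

Which clone is in that tube? They aren't interchangeable. A weak stain merges real positives with negatives, and SAM.2 can lose a third or more of them in some donors. A fluorescence-minus-one control only shows me background, and rescaling to the single positives leaves the bias in. Reports vary between labs, so I have to test our tube myself.

I'll combine it with directly conjugated JOVI.1 for TRBC1, plus CD3, TCRγδ and a viability dye, checking that nothing weakens JOVI.1 and that any secondary binds only its own primary. Several healthy donors go first. Among live, single CD3+TCRγδ− cells, I need two clear clusters, about 1–2% double positives and at most about 3% double negatives. A crowd of double negatives beside crisp TRBC1 staining means trying JX1.1 or KFNM.

Once the panel passes, I'll report TRBC2+ cells over all αβ T cells.

Could I just count TRBC1-negative cells? That is only a backup, marked as inferred, for healthy, unstimulated samples with two clean peaks. The patients need both stains, since tumors can lack both chains and TRBC1 alone can show false dim subsets even without cancer.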